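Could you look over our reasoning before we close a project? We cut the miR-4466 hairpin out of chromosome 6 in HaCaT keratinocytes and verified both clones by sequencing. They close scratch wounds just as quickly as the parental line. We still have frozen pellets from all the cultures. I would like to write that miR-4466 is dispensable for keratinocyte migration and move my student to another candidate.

Hold that conclusion until you know the RNA is gone. miR-4466 also matches transcribed ribosomal DNA, which older assemblies largely lack and your deletion spared. Query a telomere-to-telomere assembly with the mature sequence to list possible sources, remembering that transcribed copies may yield no mature product. Results on such sources vary between labs, and survival of miR-4466 after deletion is unsettled. Use your pellets to quantify it in clones and parental cells, against a synthetic RNA blank lacking it. If it has vanished, your interpretation is reasonable. If it persists, you have not tested dispensability.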